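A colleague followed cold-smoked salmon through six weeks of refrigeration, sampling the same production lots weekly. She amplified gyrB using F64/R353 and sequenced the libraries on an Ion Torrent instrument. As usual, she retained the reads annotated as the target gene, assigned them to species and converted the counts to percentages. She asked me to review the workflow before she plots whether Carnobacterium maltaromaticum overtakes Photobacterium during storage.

Retaining only the target gene is standard housekeeping, but here it probably throws away most of the Carnobacterium. In that genus, roughly 70–95% of the product from these primers is the related gene parE. Photobacterium belongs to the Proteobacteria, which give only gyrB. Her filter thus lowers one competitor's count about 3- to 20-fold while sparing the other, and a real takeover could appear late or never. The bias starts in the PCR, so the instrument offers no protection.

I recommend returning to the unfiltered reads and assigning them against species-labelled gyrB and parE references together. At every time point, she should sum the two counts for each species and divide by the combined count of both genes across all species. No halving is needed, because adding parE does not appear to exaggerate the species that yield it.

The size of the loss is inferred from read shares, so she should measure her own parE fractions. Pooled percentages remain approximate, and species-specific qPCR around the apparent crossover would test its timing.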